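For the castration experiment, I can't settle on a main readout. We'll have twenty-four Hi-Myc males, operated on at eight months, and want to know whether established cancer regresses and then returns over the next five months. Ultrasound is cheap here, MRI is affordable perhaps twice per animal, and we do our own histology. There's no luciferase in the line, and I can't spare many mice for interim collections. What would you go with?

I'd use tumour volume by serial ultrasound as the main readout, backed by terminal histology. Regression followed by regrowth is a trajectory, and only ultrasound lets you follow it in every mouse. This assumes a small-animal system at around 30 to 40 MHz, ideally with 3D acquisition.

Scan twice before surgery to establish baseline and measurement error, then every two weeks, keeping the operator and bladder filling consistent and reading blind. Enrol mice with measurable lesions and randomise by volume, about sixteen to castration and eight to sham surgery. Define the outcomes beforehand, for example regression as a 30% fall from baseline and regrowth as a 50% rise from nadir on two consecutive scans, provided both exceed your measurement error.

Spend the MRIs at about eight weeks after surgery, when regression should be well established, and at the end, since regrowth is the claim most in need of confirmation. Try ultrasound on three or four mice first, because the dorsolateral prostate is hard to outline and gets harder after castration. If it isn't reproducible, make MRI primary, at baseline and eight weeks, and rely on terminal histology for evidence of renewed growth.

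Normal prostate and PIN also shrink after castration, so follow discrete masses where possible. If you can spare three castrates, collect them at eight weeks to see what remains. At the end, step-section every prostate for H&E, Ki67, androgen receptor and MYC, and weigh the seminal vesicles to confirm androgen withdrawal. A BrdU pulse two hours before collection helps separate growing cancer from quiet residual disease.

Be prepared for no relapse within five months. The probasin-driven transgene is androgen dependent, so castration also turns down MYC, and residual Hi-Myc tumours can remain quiescent for months. Write persistence without regrowth into the protocol as a valid outcome, with permission to extend follow-up. If you need dependable relapse, Myc-CaP grafts in FVB males are a better bet.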